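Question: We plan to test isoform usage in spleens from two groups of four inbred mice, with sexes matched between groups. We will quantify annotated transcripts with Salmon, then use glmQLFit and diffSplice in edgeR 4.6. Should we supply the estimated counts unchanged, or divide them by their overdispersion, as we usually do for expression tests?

Best answer: Sex differences won't confound this, since your groups are matched.

Carrying a correction into a new kind of test can backfire when the new model uses the numbers differently. Division can worsen satuRn's rankings, probably by altering the shares and totals that it models, so that tool needs raw counts. Your test, however, is built on edgeR's negative binomial fit, which is exactly what division is meant to suit.

Divide as usual, then apply filterByExpr and normLibSizes. Division also helps limma and DEXSeq, though hardly DRIMSeq. With four replicates, where satuRn detects little, diffSplice should have much better power and keep false discoveries controlled. Results vary between labs, so check on the standard dispersion plot that ambiguous transcripts rejoin the trend.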